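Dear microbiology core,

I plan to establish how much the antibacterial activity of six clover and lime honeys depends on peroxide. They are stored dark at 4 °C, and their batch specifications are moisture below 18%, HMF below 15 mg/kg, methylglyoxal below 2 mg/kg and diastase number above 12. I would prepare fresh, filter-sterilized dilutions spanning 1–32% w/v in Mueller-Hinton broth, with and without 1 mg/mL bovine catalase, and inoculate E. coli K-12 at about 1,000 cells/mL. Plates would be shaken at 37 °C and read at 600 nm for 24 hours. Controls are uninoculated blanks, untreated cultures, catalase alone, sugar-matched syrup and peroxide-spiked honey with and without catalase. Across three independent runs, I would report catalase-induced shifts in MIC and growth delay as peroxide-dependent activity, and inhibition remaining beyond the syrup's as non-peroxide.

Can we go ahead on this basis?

Honey generates peroxide mainly after dilution, when glucose oxidase becomes active, so the assay must preserve that enzyme and supply oxygen. Fresh dilutions and shaken plates suit this. Cold, dark storage, low HMF and retained diastase argue against heat damage, although they do not measure glucose oxidase directly. The broad dilution range also allows for peroxide production peaking at intermediate concentrations.

Incomplete peroxide removal would inflate the apparent non-peroxide activity. However, 1 mg/mL catalase is generous, and the spiked controls test its function in honey itself, where acidity or inhibitors might impair it. Catalase alone checks for effects of the added protein on growth. Methylglyoxal could complicate the interpretation by modifying proteins or inhibiting bacteria, but below 2 mg/kg, before dilution, it is unlikely to matter.

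The bacteria can also destroy peroxide, and a dense culture could mask its contribution. About 1,000 cells/mL makes early scavenging small. The resulting MICs will be specific to this inoculum and broth, but the paired comparisons share both conditions. Honey colour is covered by uninoculated blanks, while growth delay remains informative when an MIC lies above the tested range.

The syrup matches sugar and approximate osmotic stress, but lacks honey's acids, phenolics and peptides. Those differences belong within non-peroxide activity as defined. Gluconic acid production continues with catalase present and may add to that remainder, which is acceptable because no particular compound is being credited. Likewise, any killing that needs both peroxide and phenolics will disappear with catalase and is fairly called peroxide-dependent. The proposed reporting does not require the two activities to be independent or additive.

The work can go ahead as planned. None of these risks appears strong enough to justify a change, and the controls address the most likely ways of misassigning inhibition. There is good reason for confidence that the results will describe the peroxide dependence of these six honeys against E. coli K-12 under the stated conditions.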